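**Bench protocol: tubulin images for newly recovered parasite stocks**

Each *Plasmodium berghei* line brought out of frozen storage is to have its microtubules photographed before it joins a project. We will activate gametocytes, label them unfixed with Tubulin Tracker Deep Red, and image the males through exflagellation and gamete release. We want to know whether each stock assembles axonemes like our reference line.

1. **Add the dye directly to intact cells.** Activating male gametocytes and male gametes label clearly without permeabilization. The stage that causes trouble is the mature 24-hour ookinete, whose membrane limits dye entry and which normally gets a brief lysophosphatidylcholine treatment. That effect varies between labs, so people imaging ookinetes should check treated against untreated cells. This protocol ends at gamete release and needs neither step.

2. **Prepare the reference line in the same session.** Matching the dye dilution, temperature and handling makes differences between stocks interpretable.

3. **Note when each sample is activated.** Axonemes assemble within minutes, so cells photographed at different times can look different even when both are normal.

4. **Find males by transmitted light as well as fluorescence.** Choosing only the brightest cells would bias the record.

5. **Score the images as usual.** Compare axoneme patterns and gamete release at matched times and camera settings, and approve the stocks that resemble the reference line.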